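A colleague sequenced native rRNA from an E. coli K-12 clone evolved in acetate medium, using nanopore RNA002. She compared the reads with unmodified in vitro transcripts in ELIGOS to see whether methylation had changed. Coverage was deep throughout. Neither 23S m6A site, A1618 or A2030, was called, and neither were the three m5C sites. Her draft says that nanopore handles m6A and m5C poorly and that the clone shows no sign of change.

Judge each missing call by whether that particular site is detectable in wild type. With RNA002 and ELIGOS, A1618, the three m5C sites and m4Cm1402 are normally missed, so they remain undetermined. A2030 is normally called, although it carries the same modification as A1618. Its absence suggests reduced RlmJ methylation, which the draft overlooks by dismissing m6A as a class.

Results vary between labs, so she should check this pattern by processing the ancestor identically. She can start with an odds ratio of at least 2.5 and an adjusted P of at most 0.00001, tune both on known sites, and inspect about five nucleotides on either side.

If the ancestor gives the A2030 call, she should compare error rates there. A clone rate matching the unmodified transcript supports loss, an intermediate rate suggests partial methylation, and an ancestral rate suggests a threshold artefact. She should then examine rlmJ and its promoter and confirm with SELECT or oligonucleotide mass spectrometry. Until then, A2030 is a candidate loss or reduction.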